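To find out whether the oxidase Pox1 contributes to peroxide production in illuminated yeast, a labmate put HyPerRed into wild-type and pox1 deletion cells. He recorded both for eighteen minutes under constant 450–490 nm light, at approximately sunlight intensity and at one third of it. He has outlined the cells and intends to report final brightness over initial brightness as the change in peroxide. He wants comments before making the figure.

A figure made this way would probably suggest that light lowers peroxide, and that stronger light lowers it further. Both conclusions could be backwards. Blue light bleaches HyPerRed cumulatively, while oxidation brightens it no more than about twofold. Raw fluorescence should therefore stay level for around two minutes and then sink, faster at the higher intensity, even as peroxide accumulates. The response is visible only against a probe that bleaches without sensing peroxide.

He should redo the measurement in these steps.

1. Express the insensitive C199S variant in both genetic backgrounds. Record it alongside the sensor at both intensities with identical settings and timing. This matters most, since a bleaching curve fitted to the active sensor would remove real signal too.
2. For every cell, use median fluorescence to calculate f(t) = F(t)/F(before illumination).
3. For every sensor cell, calculate R(t) = f_sensor(t)/mean[f_C199S(t)], taking the control from the same background, intensity and time point.
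4. Plot mean R and its uncertainty next to the uncorrected sensor and control curves. In wild type, expect the sensor to fade less than the control, so that R climbs above 1, and further under stronger light.
5. Test sensor against control using the per-cell values from before the bleaching correction. Use a Mann–Whitney test if bright cells skew the distribution.
6. Add 0.4 mM hydrogen peroxide under minimal illumination and confirm that only the active probe responds.
7. Compare the backgrounds. If Pox1 supplies the peroxide, its deletion should reduce the corrected light response while sparing the response to added peroxide.

The legend should say that R assumes equal bleaching of the two probes and does not give concentrations. Support for the exact trace shape is limited, so he should measure the level period and bleaching rate on his microscope. He should describe an initial photoactivation jump only if his controls show one.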